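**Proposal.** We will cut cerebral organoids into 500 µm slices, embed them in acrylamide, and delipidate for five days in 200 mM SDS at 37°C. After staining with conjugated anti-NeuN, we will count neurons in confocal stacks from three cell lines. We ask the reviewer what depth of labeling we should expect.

**Review.** One intensive treatment is proposed without a gentler comparison, yet yields often fall once a process is driven beyond its optimum. When ketones in organic matter are chemically tagged, a large reagent excess gives less product than a moderate dose, for reasons unknown. I suspect that five days could similarly leave the interiors underlabeled, making mature neurons seem rare.

Comparable brain sections can label best after one to two days and less deeply by three, probably because epitopes suffer. This is not found consistently, and organoids may differ. Please compare one, two, three and five days in each line, staining for 18–24 hours and imaging identically. Set the schedule by NeuN brightness and the depth at which corrected signal halves, even if a longer bath gives clearer slices.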